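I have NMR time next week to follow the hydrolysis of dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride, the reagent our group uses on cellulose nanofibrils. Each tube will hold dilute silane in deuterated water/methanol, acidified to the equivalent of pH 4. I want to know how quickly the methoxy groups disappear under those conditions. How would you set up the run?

A rate measured after hastily switching to pH 8 would describe the wrong conditions, with faster condensation complicating the spectra. That switch belongs to fibril preparation, where one type of cellulose nanofibril, at least, retains essentially no silane from pH 4 treatment if washed with water before curing. Your tubes contain only solution, and nothing has to survive a wash.

Hold the temperature constant, record the mixing time, and collect fully relaxed proton spectra at intervals. Integrate the silane's methoxy signal against an internal standard and fit its decay. Go ahead at pH 4.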